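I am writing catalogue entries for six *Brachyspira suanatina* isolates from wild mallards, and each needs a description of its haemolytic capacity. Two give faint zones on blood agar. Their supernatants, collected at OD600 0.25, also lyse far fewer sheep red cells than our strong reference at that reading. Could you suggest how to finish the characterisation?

A lysis reading arises from whatever activity is in the broth at the moment of harvest. In the related *B. hyodysenteriae*, some strains look weak on agar and at OD600 0.25, yet match strong strains near 0.55. Evidence is limited even there, so check directly whether your species behaves this way.

Use pilot growth curves to choose an early and a later harvest. At each, collect supernatants from independent cultures of your isolates, the strong reference and a known weak control, all matched for density. Test them on washed sheep red cells, diluting if lysis saturates. From the absorbances, percentage lysis is 100 × (sample − sterile broth)/(detergent − sterile broth).

Compare isolates with the reference within each harvest, correcting for multiple comparisons and weighing differences against the scatter of your controls. Enter "weak" only for those clearly lower both times. Describe any that catch up as "strong in capacity, density dependent", and sample later if activity is still climbing. Neither description says whether an isolate causes disease.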